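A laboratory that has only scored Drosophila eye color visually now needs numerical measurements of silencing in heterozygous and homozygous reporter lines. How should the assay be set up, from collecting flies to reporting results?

Extract the red eye pigment from a fixed number of heads and measure its absorbance at 480 nm. Include heterozygotes and homozygotes of each reporter, both genotypes of a control reporter lacking the silencer at the same landing site, and white-eyed flies for background.

Raise everything together at 25°C in uncrowded vials, because temperature and body size affect the readings. Make heterozygotes by crossing to the white-eyed background strain, avoiding balancers in the scored flies. Collect adults over 24 hours and age them for five days, since pigment builds up after eclosion. Use one sex, choosing females for X-linked insertions. Aim for five replicates per genotype from independent vials, and photograph representative eyes, because extraction hides variegation.

Freeze the flies in liquid nitrogen, vortex to detach the heads, and count 20 into each tube. Homogenize in 200 µl of 30% ethanol acidified to pH 2 with HCl, and extract for about 24 hours in the dark at room temperature. Spin at top speed in a microcentrifuge for five to ten minutes, repeating if cloudy, then read 100 µl in a half-area plate or microcuvette against solvent. Run a pilot with a dilution series of the darkest extract to check linearity. If pale lines sit near background, use more heads or less solvent throughout. Measuring color from photographs at fixed lighting and exposure is better when flies are scarce or patchiness is the main phenotype.

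Subtract the white-eyed background and express each reading relative to the control of the same zygosity. Homozygotes paler than heterozygotes show classic pairing-sensitive silencing, but darker ones do not exclude it. At some landing sites mini-white alone gives far more than twice the pigment in homozygotes, so even a doubling can conceal silencing. Divide the test line's heterozygote to homozygote ratio by that of the control at the same site. A score near one means little or no pairing-sensitive silencing, and a score clearly above one indicates it. Report all four pigment values with the score, since either zygosity can shift it.

Plot every replicate with means and 95% confidence intervals, counting vials as the sample size. Test the construct by zygosity interaction in a two-way ANOVA on log values, and state sex, age, temperature and heads per sample.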